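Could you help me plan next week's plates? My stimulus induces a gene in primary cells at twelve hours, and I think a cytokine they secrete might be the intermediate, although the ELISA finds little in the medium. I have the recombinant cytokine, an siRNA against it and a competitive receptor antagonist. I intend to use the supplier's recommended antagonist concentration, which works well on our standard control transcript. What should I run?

Set the antagonist concentration using your own gene. It may saturate at so little cytokine that it stays fully induced while your standard transcript plummets. For the same reason, your low ELISA reading excludes nothing.

Start by measuring both transcripts at twelve hours over cytokine dilutions, going low enough to lose your gene's response. Estimate the antagonist needed as B = K(L/T − 1), where K is its dissociation constant, L is the cytokine challenge and T is a dose that barely induces your gene. Make L fully inducing and at least as high as plausible endogenous exposure.

Spend most of your effort titrating around that estimate, until your gene stays near baseline and the cells remain healthy.

Then test vehicle, stimulus and cytokine, each with and without antagonist. Persistent induction by the stimulus argues for receptor independence only if cytokine-driven induction of that same gene is blocked.

Finally, cross-check with the siRNA, measuring cytokine in lysate and medium. Bear in mind that partial depletion can also leave the response saturated.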